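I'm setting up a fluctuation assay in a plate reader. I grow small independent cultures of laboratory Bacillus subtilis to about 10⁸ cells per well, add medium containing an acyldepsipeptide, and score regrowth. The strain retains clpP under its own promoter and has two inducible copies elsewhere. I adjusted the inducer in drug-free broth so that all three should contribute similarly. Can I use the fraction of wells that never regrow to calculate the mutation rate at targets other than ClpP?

The detail that stands out is that you balanced expression without the drug. Acyldepsipeptide stress can induce native clpP far beyond both inserts. A single assembly-defective missense allele there could then trap nearly all your normal ClpP in inactive rings. Even a mutated insert can give partial resistance. The rate may thus equal the parent's, and at 10⁸ cells every well could regrow through clpP alone.

Start by blotting ClpP in both strains, crossing inducer with drug, to estimate each locus's contribution under selection. Then pilot both strains over tenfold steps in final population, from about 10⁵ to 10⁸ cells. Where only some wells regrow, calculate the rate as −ln(P₀)/N, with P₀ the fraction without regrowth and N the cells per well at dosing. That rate includes clpP mutations.

Purify survivors and measure their minimal inhibitory concentrations using small inocula. High values suggest the strongest copy, and intermediate values suggest weaker ones. Little evidence backs these assignments, so sequence every copy and promoter individually. Only isolates with all three intact can count toward other targets, and there may be none.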